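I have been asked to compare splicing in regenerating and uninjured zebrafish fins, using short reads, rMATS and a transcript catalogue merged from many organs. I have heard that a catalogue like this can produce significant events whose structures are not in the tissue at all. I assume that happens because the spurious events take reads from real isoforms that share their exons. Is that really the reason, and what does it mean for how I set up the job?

Most people would tighten the P cutoff first, and so would I, but false structures get through even at 0.001. Unexpressed isoforms can make the significant list much longer, and the additions include real events, so I can't just throw them all away either.

I need to split my explanation in two. rMATS builds its candidates from the annotation, so an isoform found only in brain still supplies candidates in a fin analysis. That much is established. How a false candidate becomes significant is where I was running ahead of the evidence. It may pick up changing reads from shared exons or junctions, as I assumed. But some calls could be true junction changes assigned the wrong exon boundaries. Nor should I assume that my fins will be badly affected. I have to look.

I'll quantify transcripts and make a second annotation containing those expressed in either regenerating or uninjured fin. Then I'll run rMATS with each annotation on the same BAM files and match events by coordinates. From the significant calls found only with the full catalogue, I'll take about 20 and inspect split reads at every defining junction. For a cassette exon, that means the skipping junction and both inclusion junctions.

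If many lack support, I can move to EventPointer BAM, whose counts stay steady and which makes fewer false calls under surplus annotation. I'd need to allow about 30 times the runtime. Or I could try screening the entire rMATS list for split-read or long-read evidence of both paths, pooling conditions so that true switches survive, though I'm only hoping that would clean it up. Hard pruning is out, since dropping expressed isoforms loses real events.

So I'll queue both runs today. If the extras are rare or well supported, I keep rMATS and the full catalogue. Otherwise I switch to EventPointer BAM and confirm the key events by RT-PCR.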